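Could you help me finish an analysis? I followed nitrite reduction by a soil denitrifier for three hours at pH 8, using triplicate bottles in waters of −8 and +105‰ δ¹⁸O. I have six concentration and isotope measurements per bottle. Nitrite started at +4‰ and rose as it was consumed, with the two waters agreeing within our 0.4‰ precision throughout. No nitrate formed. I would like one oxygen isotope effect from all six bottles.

Go ahead and fit them together. Pooling becomes risky when cells rapidly exchange oxygen between nitrite and water, because errors in modelling that exchange can make the fitted effect depend on the label. That situation calls for graded waters fitted separately. Your waters differ by 113‰, yet their nitrite stays indistinguishable. Replacing even one percent of its oxygen would have opened a gap of about 1‰, so exchange is negligible here.

Use the ordinary closed-system Rayleigh analysis:

1. For each sample, calculate f, the nitrite concentration divided by that bottle's starting concentration.

2. Fit δnitrite ≈ δinitial − ε ln f, with one ε shared by all six bottles. A positive ε means normal fractionation.

3. Inspect the residuals for curvature or an aberrant bottle, particularly at low concentrations, where blanks matter most.

4. Calculate a confidence interval that accounts for repeated sampling of each bottle.

Report the pooled value with the incubation conditions, and mention the agreement between waters. You do not need further label levels or a fitted exchange rate.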